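I could easily misread a healthy worm as proof that the repressive elements deleted from its lin-28 gene don't matter. If the protein carries a fluorescent tag, it is slightly less active, and the excess does no visible harm. The same deletion delays development in untagged animals.

Tau sets a similar trap. With a bulky enzyme on its N-terminus, this protein can fail to stick to cells, as though they had no receptor. Its recognised binding repeats are intact, but another region is probably shielded. Moving the enzyme to the C-terminus allows binding.

Both negatives belong to the labelled construct and get blamed on the biology. Now for my own job.

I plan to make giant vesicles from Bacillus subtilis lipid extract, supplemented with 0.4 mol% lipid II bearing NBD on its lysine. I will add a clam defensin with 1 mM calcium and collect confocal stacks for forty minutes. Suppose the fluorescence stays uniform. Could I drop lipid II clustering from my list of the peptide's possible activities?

I would be judging a natural interaction from one decorated version, with no map of the contacts, and a decoration can spoil a contact that nobody knew about. NBD is my equivalent of the enzyme, and the pentapeptide might be my equivalent of Tau's overlooked region. A uniform vesicle would be my healthy worm, tempting me to cross off something real.

So I couldn't drop it yet. The lysine label can hide clustering by ligands that engage the pentapeptide, probably because the dye interferes. That rests on a fungal defensin in synthetic membranes, so for my peptide and extract it is only a suspicion. I'll test it with NBD at the far end of the isoprenyl tail, again at 0.4 mol%. My counterpart to the untagged worm will be atomic force microscopy on defined bilayers with 1 mol% native lipid II, beside bilayers containing none.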